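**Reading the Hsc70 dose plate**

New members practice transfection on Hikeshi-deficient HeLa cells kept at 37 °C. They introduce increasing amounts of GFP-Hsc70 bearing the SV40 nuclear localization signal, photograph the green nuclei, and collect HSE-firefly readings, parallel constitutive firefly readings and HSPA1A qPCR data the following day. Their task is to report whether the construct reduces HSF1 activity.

Light arises when nuclear HSF1 drives production of cytoplasmic luciferase. Untargeted Hsc70 can mislead in these cells because it misses HSF1 and may stabilize the enzyme. This construct has its own import signal and reaches the nucleus, so analyze it normally.

1. Subtract blanks and divide by the constitutive readings to remove shared effects.
2. Plot against dose, setting empty vector to one, so that plates are comparable.
3. Report repression if light and HSPA1A fall together, since both follow HSF1. No redesign is needed.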